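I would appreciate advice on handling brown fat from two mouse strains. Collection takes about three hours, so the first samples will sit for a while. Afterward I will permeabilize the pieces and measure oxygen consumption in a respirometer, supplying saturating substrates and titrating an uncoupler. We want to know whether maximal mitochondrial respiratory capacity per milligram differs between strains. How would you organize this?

Most people would reach for ice-cold BIOPS, and that is a sound choice here.

Cold storage causes trouble when the goal is basal heat from intact fat explants. That output probably relies on the cells' own signaling and substrate supply, and in brown fat it can remain down by about half after rewarming. Explants for that purpose should wait in DMEM at 37 °C.

You are permeabilizing the cells, providing the substrates yourself and driving the mitochondria to their maximum. The intact tissue's resting output is no part of your measurement, and BIOPS was designed for preparations like yours.

Place each sample promptly in BIOPS on ice. Alternate strains during both dissection and measurement so that storage times are similar, and run everything that day. Blot and weigh the pieces consistently, permeabilize them, and measure in respiration medium at 37 °C with adequate oxygen. Include your usual cytochrome c test of outer membrane integrity. Titrate the uncoupler to peak flux, subtract residual oxygen consumption, and compare capacity per milligram with the mouse as the replicate.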